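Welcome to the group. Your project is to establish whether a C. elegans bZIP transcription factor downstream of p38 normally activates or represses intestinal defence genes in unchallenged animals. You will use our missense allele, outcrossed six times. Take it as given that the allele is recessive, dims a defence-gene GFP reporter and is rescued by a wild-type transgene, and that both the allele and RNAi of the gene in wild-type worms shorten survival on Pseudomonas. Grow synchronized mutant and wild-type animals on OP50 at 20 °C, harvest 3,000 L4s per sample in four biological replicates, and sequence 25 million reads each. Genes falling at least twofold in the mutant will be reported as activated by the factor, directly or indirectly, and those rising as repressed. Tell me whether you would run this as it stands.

Four replicates at 25 million reads are ample for twofold changes, and 3,000 L4s will provide enough RNA. Background mutations are an unlikely explanation for the reporter phenotype after six outcrosses and transgenic rescue. A developmental delay could distort the comparison, but none is described, and harvesting at the same stage ordinarily deals with it.

The harder issue is that the reporting rule treats the mutant as an animal lacking the factor, whereas it may contain a protein with altered behaviour. A transcription factor downstream of a kinase can repress its targets until phosphorylation converts it into an activator. A missense change that prevented that switch would leave a permanent repressor on the DNA. Defence genes would then fall in the mutant even though removing the protein might leave them unchanged or raise them.

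Recessiveness and rescue seem to argue against this, but wild-type protein could compete with the altered form and restore expression in both tests. The dim reporter fits either a lost activator or a locked repressor. The agreement with RNAi is more persuasive, yet it concerns survival during infection, while the project concerns transcription in unchallenged animals. Losing a factor that represses at rest and activates on infection could also shorten survival. None of the evidence shows what removing the protein does to basal expression. The allele may well be a simple loss of function, but if it is not, the sequencing could give a reproducible answer with the wrong sign.

RNAi could address this, but knockdown may be partial, and the usual feeding strain introduces a different bacterial diet into a study of intestinal defence. A deletion allows the comparison to stay on OP50.

I would therefore not run it as it stands. I would add a verified null in the same background, grow it alongside the wild type and missense mutant in all four replicates, and assign activation or repression from the null against wild type. Changes found only in the missense animals would be reported as allele-specific. I am confident that the present design cannot establish the direction, although I cannot predict whether the two alleles will disagree.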